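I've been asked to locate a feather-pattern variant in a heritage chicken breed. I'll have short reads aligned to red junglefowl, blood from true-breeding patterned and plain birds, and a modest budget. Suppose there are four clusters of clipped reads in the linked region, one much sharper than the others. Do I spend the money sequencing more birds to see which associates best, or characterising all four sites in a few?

Ranking by association assumes that each signal arises where it appears. But when the reference has no copy of some stretch of DNA, reads from that stretch can scatter onto little matching repeats, each pile ending neatly where its match gives out. All the piles then have one source, and are inherited together.

If patterned birds have a segment that junglefowl lacks, my four clusters might be one insertion and three echoes. More birds would strengthen all four alike, and I'd probably fall back on the sharpest, which could be nothing more than the edge of a repeat. Cattle data can mislead this way, and I should check whether these chickens do.

I'll take all four sites in a few birds, then, as neither a clean edge nor linkage to the pattern proves a breakpoint. Each gets long-range PCR from well-aligned flanks in both true-breeding types, with room for extra kilobases, followed by long-read sequencing. Sites that match junglefowl in patterned birds are probably intact. I'll polish any new allele with the short reads, place it in the reference by its flanks, and rerun the alignment. I'll accept it as the full explanation only if all four clusters disappear.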